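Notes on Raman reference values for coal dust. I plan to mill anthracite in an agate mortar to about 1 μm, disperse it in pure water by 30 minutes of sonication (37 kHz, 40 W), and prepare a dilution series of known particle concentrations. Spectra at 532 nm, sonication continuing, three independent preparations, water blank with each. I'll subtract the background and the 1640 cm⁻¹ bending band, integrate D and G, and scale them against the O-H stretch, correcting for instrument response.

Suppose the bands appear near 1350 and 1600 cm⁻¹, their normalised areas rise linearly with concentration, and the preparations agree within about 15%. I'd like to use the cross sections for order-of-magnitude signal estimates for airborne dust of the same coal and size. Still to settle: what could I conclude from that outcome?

I'll follow the coal from the mortar onwards. Milling can add defects and a little silica, but modest changes in the D to G ratio or a few percent of contamination hardly affect an order-of-magnitude estimate.

Next it enters water. Could that change the bands? Anthracite is a rigid, insoluble aromatic solid, and the bands come from its carbon framework. Water wets surfaces and enters some pores, while mild sonication might oxidise a few edge sites, but neither should rebuild that framework. Bands near 1350 and 1600 cm⁻¹ would fit this. Immersion does alter the optical contrast and light collection, but I would expect roughly a factor of two at most.

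Does all the weighed coal reach the beam? Being hydrophobic, some could float, cling to glass or clump, making the cross section read low. Micron particles settle only about a millimetre per hour, and sonication continues throughout. Linearity and 15% agreement argue against concentration-dependent clumping or erratic losses. A constant fractional loss could survive both checks, but it would need to approach 90% to cost an order of magnitude, which should leave an obvious film or sediment.

Finally, which part of the coal produces the signal? Green light penetrates only roughly 0.1 μm, so much of each particle's interior goes unsampled. That makes the result an effective cross section for this size, but airborne particles of the same size shield themselves in much the same way. Attenuation through the suspension affects the coal and water bands similarly and largely cancels in the ratio. The overlapping water bend is subtracted, with D providing a check on G.

I would conclude that the outcome gives reproducible effective D and G cross sections per particle at 532 nm, suitable for order-of-magnitude estimates for airborne dust of this coal and size. The 15% describes repeatability, while absolute accuracy is more likely a factor of two or three. I would report the size distribution and the water reference cross section alongside the values.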